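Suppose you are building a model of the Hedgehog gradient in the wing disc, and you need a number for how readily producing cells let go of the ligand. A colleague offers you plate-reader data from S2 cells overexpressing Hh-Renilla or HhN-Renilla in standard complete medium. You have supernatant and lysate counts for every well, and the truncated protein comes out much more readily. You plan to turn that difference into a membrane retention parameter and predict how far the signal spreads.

Before you fit anything, ask what is glowing in that lysate. Some of it may be precursor sitting in the endoplasmic reticulum. To mature, Hedgehog has to react with cholesterol. Insects cannot make cholesterol, and the word "complete" on a bottle doesn't promise enough for an overexpressing cell. Your model could turn a shortage in a dish into a property of the wing.

So you ask for new cultures, with cholesterol supplied ahead of expression and all the way through it. That is the step to remember. Use a water-dispersible concentrate, four microlitres of 250× stock per millilitre for 1×. Start after transfection, give it to both constructs, and renew it with every feed. Five days later, induce the metallothionein promoter with 100 micromolar copper sulfate in fresh supplemented medium, and collect after 36 hours.

How do you know you have added enough? Run zero, half, one and two times strength, with carrier alone if available. Blot the lysates for the signalling domain. Divide the processed band, near 56 kilodaltons, by the sum of that band and the precursor, near 80. Call this f. Take the lowest dose where f stops climbing and the cells stay well, using cytoplasmic firefly luciferase to watch their health.

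Now divide medium counts by lysate counts to get R. If the cells were short, Hedgehog's f and R both go up, and HhN's R doesn't. For leftover precursor, use R over f, assuming equal brightness and release of processed protein only. If f is one half, your estimate doubles. Record R, f and the dose together.

Do you now have anchor strength? You still don't. HhN builds up in the endoplasmic reticulum and Golgi and is more sensitive to COPII depletion, so the two travel differently. You have a better estimate of release in culture, and your retention parameter needs independent evidence.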